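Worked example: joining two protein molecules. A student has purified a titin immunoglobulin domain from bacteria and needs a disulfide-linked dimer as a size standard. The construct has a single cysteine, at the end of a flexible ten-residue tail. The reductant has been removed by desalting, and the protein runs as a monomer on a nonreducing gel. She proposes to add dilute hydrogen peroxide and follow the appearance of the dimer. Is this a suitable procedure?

The procedure is suitable. The choice of oxidant depends on where the sulfur atoms lie. When two cysteines are packed inside a folded immunoglobulin domain, they can remain largely reduced after days in peroxide, probably because the fold keeps the reagent out. Such pairs call for 1 mM CuCl₂ as a catalyst. In this construct, however, the only cysteine sits on a flexible tail, where peroxide reaches it freely.

The student should therefore proceed as planned. She should keep the protein concentrated, at neutral or slightly alkaline pH, and begin with about one equivalent of peroxide, since a large excess can overoxidize thiols before they find partners. At intervals, she should block a sample with N-ethylmaleimide and run it on a nonreducing gel. A band at twice the monomer mass that disappears on reduction identifies the product. Size exclusion then removes the oxidant and the remaining monomer.

Copper would bring a needless risk of side-chain damage. The finished dimer must be kept away from TCEP, which would readily cleave its exposed bond.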